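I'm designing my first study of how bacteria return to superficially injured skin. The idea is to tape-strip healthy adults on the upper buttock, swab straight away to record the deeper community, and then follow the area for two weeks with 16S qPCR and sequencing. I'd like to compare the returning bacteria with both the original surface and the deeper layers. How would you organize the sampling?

First find how deep you can strip and still recover bacterial DNA, and set your reference depth independently of your injury depth. At this site, roughly 15 strips can leave nothing detectable by swab and qPCR, because the tape takes away the layers that provide most of the signal. Your immediate swab could therefore give you nothing to compare against.

That figure comes from limited data and varies among laboratories. Test it in three to five people by swabbing individual patches stripped 0, 5, 10, 15 or 30 times, with swab, tape and extraction blanks in the same qPCR run.

If 10 consistently clears the blanks and 15 doesn't, a workable layout has baselines at 0, 5 and 10 strips on one buttock, and a 15-strip wound for each visit on the other. If the pattern differs, start with your deepest dependable level as the baseline and adjust the wounds to suit.

Swab every patch only once, since swabbing can change it, and compare each follow-up with that participant's own baselines.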